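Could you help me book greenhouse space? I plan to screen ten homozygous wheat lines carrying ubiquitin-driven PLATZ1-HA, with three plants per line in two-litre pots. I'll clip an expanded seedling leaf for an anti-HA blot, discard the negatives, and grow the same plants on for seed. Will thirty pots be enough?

Your count assumes that what one organ holds reflects what the plant produces. Where removal is fast, that fails. In cultured cells, for instance, stimulating recycling can deplete the recycling marker LC3-II, because its destruction speeds up more than its formation.

Expanded leaves probably dispose of PLATZ1-HA through the proteasome, so even strongly transcribing lines could be discarded. The protein is detectable where its native gene is most active, and sampling there destroys the shoot.

Book sixty pots, allowing three plants per line for dissection and three for seed, plus room for nontransgenic controls. Schedule collection of apices with their nodes at the four-leaf stage. Before dropping a blank line that has transcript, expose its leaf protoplasts to 50 µM MG132 or DMSO, and blot at zero, two and four hours.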